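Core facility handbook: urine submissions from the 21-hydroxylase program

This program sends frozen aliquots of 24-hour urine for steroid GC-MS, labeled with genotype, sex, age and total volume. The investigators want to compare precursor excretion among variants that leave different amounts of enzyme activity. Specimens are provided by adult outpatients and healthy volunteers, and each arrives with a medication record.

1. Assign these specimens to the routine clinical panel. A different target, tetrahydroprogesterone with three added hydroxyls, applies to urine from adult mice, which lack adrenal CYP17A1 and hydroxylate steroids extensively. These donors are human, so 17-hydroxyprogesterone accumulates and the established markers are appropriate.

2. Add internal standards, extract, hydrolyze and derivatize by the usual procedure. Most urinary steroids are conjugated and must be freed and made volatile for GC.

3. Measure pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone against authentic calibrators. The first two reflect 17-hydroxyprogesterone, and the third reflects 21-deoxycortisol.

4. Verify retention times, ion ratios and batch controls, because neighboring steroid peaks can interfere.

5. Convert concentrations to daily output using the total volume, so that fluid intake does not distort the comparison.

6. Report by genotype against adult reference ranges for each sex, and flag glucocorticoid use. Treatment suppresses these precursors and can make a severe variant appear mild.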